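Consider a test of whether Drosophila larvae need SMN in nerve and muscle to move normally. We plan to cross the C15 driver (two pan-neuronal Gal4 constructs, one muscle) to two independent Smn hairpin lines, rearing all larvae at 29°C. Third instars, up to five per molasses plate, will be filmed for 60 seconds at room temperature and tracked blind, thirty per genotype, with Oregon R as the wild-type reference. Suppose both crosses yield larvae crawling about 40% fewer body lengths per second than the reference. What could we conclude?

The two hairpins give you useful protection against off-target effects, since unrelated sequences are unlikely to slow larvae through the same unintended gene. However, both crosses also inherit three Gal4 constructs and half their genome from C15, and Oregon R has neither. Any effect of the driver would appear in both crosses and look like independent confirmation.

Could that effect be large enough? Gal4 is not always inert in neurons and muscle, its activity is high at 29°C, and the insertions and strain background can also affect crawling. Rearing Oregon R at the same temperature does not control for these things. As a rough estimate, differences of 10 to 20% between healthy strains would be unsurprising, and larger ones are possible. The driver is heterozygous in your larvae, so I doubt it would explain the whole 40%, but it could explain a substantial share. If driver-only larvae were 25% slower than Oregon R, knockdown would be reducing speed by only 20% against the proper baseline. If they were faster, you would be underestimating the effect.

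There is also a limit on what the tissue pattern tells you. Knocking down SMN in nerve and muscle together cannot distinguish a requirement in both from a requirement in just one.

As planned, you could conclude that both driver-plus-hairpin genotypes crawl more slowly than Oregon R. A contribution from SMN loss is likely, but this comparison neither establishes it nor measures its size. Add C15 crossed to the hairpins' background stock, ideally carrying an irrelevant hairpin at the same insertion site, and each hairpin without the driver. Keep cross direction, rearing temperature and larval stage matched. If both knockdowns are clearly slower than those controls, you can conclude that normal crawling needs SMN in nerve, muscle or both, and separate drivers can then tell you which.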